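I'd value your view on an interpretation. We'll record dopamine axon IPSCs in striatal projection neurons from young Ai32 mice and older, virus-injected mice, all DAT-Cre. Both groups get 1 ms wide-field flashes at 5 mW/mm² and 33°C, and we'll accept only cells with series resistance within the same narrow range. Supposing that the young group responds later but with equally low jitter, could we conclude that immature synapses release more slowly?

Unequal recording quality would be most reviewers' first objection, but your common series resistance range covers that.

What catches my eye is that the groups differ upstream of the process you want to time. Any steady wait at an earlier stage is added to the total on every trial. It raises the mean and leaves the variability untouched, so the result looks just like an orderly slowing of the later stage.

In your design, that earlier stage is the opsin driving the axon to fire, and its delivery changes along with age. Reporter axons probably carry less ChR2 and reach threshold later, though still dependably under a strong flash. You could credit development with a delay that came from the allele. Low jitter wouldn't protect you, since a shifted onset need not be a ragged one.

So no, you couldn't draw that conclusion. Later currents with similarly low jitter are just what Ai32 alone can produce, relative to virus, at this connection. Add older Ai32 mice and compare ages within that route, keeping the illumination matched, though ChR2 can build up with age, so even a gap there wouldn't by itself show slower release. Measure onsets sweep by sweep, and test per-cell means and standard deviations separately. Keep the viral latencies as their own group. Comparing them with age-matched Ai32 mice will estimate the route offset, which you need to know before attributing any of the original gap to age.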